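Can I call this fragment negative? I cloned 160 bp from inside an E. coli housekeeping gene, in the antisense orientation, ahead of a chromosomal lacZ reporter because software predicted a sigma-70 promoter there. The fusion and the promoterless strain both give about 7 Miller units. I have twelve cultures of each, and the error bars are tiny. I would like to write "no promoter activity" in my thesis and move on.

A promoterless reporter can read higher than the true background of a construct carrying an insert. Your fragment might reduce upstream read-through while its own promoter makes up the difference. Twelve cultures, or a hundred, cannot separate that from inactivity. For now, write that it matches the control and that weak activity remains unresolved.

To settle it, compare the fragment with a disabled copy of itself. Check both strands for −10 elements, preferably by mapping starts. In each candidate, change the −11 adenine to thymine, leaving length, junctions and regulator sites alone. If several face lacZ, mutate them singly and together, and use the version lacking all of them as zero.

Assay everything side by side, including the promoterless strain. Subtract the fully disabled mean from the intact mean, and combine their standard errors in quadrature. A repeatable fall means the fragment is active, which you can check by looking for an in vitro transcript that the mutation removes. If nothing falls, report no activity detected from those elements in your conditions.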